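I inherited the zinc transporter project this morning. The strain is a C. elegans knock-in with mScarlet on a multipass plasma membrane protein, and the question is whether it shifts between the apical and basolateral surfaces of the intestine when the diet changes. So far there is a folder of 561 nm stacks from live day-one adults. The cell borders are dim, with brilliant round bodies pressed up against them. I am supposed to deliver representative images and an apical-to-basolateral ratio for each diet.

Gut granules shine by themselves, and that light is far more vulnerable to brief heating than a membrane-anchored fluorescent protein generally is. Nobody knows why, but 95°C water nearly erases it at 561 and 488 nm. If I simply trace borders in these stacks, I will count granule light as transporter.

First I need to check that my reporter suits fixation. It spans the plasma membrane, so it is a good candidate. A soluble, peripheral membrane, nuclear interior or mitochondrial tag would have to be imaged live.

I will rinse day-one adults in S medium and leave them in a minimal volume in a 1.7 ml polypropylene tube. Levamisole stays out, since it can elongate nuclei during fixation. Then I will add about 1 ml of water from the 95°C block, cool promptly, let the worms settle, and put them back in S medium. These details are starting points, so I will pilot times from a few seconds to a minute and keep the shortest that works.

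For mounting, I will trim a grooved 10% agar pad smaller than the coverslip and seal with beeswax. Spares can go to 4°C with sodium azide, where the signal should change little over six months.

The published support is only qualitative, so I need my own controls. On one day, I will image tagged and untagged worms, both fixed and alive in 3 mM levamisole, with identical acquisition and display settings. Mean gut intensities from the untagged animals give the residual as (fixed − background)/(live − background). I want that far below one. In tagged animals I will inspect both brightness and pattern away from granules, because a bright signal can still be disorganized.

The ratio needs extra care. Heat turns the ribbon-shaped lumen into a tube, and such ratios have not been validated after fixation. I will use matched optical sections and check each diet against live animals before claiming a shift.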